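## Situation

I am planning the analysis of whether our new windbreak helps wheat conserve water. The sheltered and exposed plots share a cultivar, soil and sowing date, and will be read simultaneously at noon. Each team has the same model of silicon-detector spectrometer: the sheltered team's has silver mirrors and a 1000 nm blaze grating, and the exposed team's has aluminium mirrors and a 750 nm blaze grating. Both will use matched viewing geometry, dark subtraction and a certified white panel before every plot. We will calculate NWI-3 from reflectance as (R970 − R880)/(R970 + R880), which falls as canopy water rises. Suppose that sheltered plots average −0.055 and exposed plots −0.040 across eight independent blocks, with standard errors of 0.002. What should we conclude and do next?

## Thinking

The difference of 0.015 is about five times its standard error and points towards wetter sheltered canopies, so chance is an unlikely explanation. Simultaneous readings and matched geometry largely remove changing sunlight and viewing angle. However, each treatment has its own instrument, so an optical bias would repeat in all eight blocks.

The white panel should cancel differences in mirror reflectivity and grating efficiency, because these multiply the panel and canopy signals equally. Silver versus aluminium is therefore no problem in itself. That cancellation does require each detector pixel to receive only its assigned wavelength.

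A grating also sends second-order 485 nm light to the 970 nm position, and 440 nm light to the 880 nm position. A 1000 nm blaze is most efficient in second order near 500 nm, whereas a 750 nm blaze peaks near 375 nm. Silicon responds weakly at 970 nm, and sunlight is strong in the blue-green, so leakage would matter most in the sheltered team's 970 nm reading. An order-sorting filter would prevent this, but none is specified.

The panel reflects blue light strongly, while green wheat absorbs most of it. Leakage would thus inflate the reference far more than the canopy signal, lowering calculated R970 and imitating extra water. The two indices correspond to R970/R880 ratios of about 0.896 and 0.923, so excess contamination of only about three percent could produce the whole result. This is a credible risk with the right sign, although the instruments may already be adequately filtered.

The windbreak effect should be treated as unestablished. At the next noon session, both instruments should read the same sheltered and exposed plots, with and without a long-pass filter cutting on near 700 nm, taking a fresh panel reading for each configuration. An instrument offset that disappears with the filter would identify visible-light leakage. Only a shelter difference that persists in filtered readings from the same instrument should be reported as evidence of greater canopy water.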